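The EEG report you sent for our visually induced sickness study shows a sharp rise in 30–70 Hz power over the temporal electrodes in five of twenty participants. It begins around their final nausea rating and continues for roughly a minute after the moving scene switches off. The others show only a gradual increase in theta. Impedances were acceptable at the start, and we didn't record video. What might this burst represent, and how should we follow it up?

This is most likely muscle activity. The temporal electrodes lie over the temporalis muscles, and jaw clenching, swallowing or suppressed retching all produce power at 30 to 70 Hz. Given the timing, those five may have been close to vomiting, as nausea can keep building after the scene stops. Movement or sweat disturbing the electrodes comes next, and cortical gamma is a distant third.

The quickest check is the raw trace and its spectrum before low-pass filtering. Muscle gives spiky bursts and broadband power extending beyond 70 Hz, strongest at the edge of the cap. Poor contact gives a narrow mains peak at 50 or 60 Hz, often with drifts or steps, in which case reject or interpolate those channels. I'd only consider gamma if a distinct peak survives ICA muscle removal and a surface Laplacian.

Compare the five's final ratings with the others', and ask whether they clenched, gagged or nearly vomited. If they were that close, stop earlier in future and check whether it needs reporting to ethics. Exclude the affected periods, confirm that the theta result holds, and describe the burst as probable muscle artefact.

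Next time, add video, temporalis and under-chin EMG, and a closing impedance check. Have everyone clench and swallow on cue at baseline, which gives you personal artefact templates for a minute's work.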